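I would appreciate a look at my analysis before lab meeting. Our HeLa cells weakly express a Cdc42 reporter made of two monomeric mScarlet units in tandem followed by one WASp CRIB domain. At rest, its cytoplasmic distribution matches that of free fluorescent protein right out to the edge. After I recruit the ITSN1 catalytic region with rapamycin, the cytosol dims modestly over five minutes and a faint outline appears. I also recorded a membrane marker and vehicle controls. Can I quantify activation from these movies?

Yes, you can use them as they are. The tandem arrangement that causes trouble is two WASp CRIB domains joined directly, which can coat the plasma membrane in unstimulated cells even when expression is weak. What you have doubled is the fluorophore. Each molecule still has one CRIB, and your resting images show no rim, so there is no baseline problem to engineer away.

For every cell, measure a patch of cytosol before rapamycin and at five minutes, removing background from both values. The percentage lost is 100 × (1 − after/before). Process the vehicle movies identically to see how much dimming comes from bleaching or handling. Next, locate the edge with your membrane marker and verify that reporter intensity there increases relative to the cytosol without a matching change in the marker.

A lone WASp CRIB typically gives depletion of around 15%, although the tag can alter that, so a faint outline is reasonable. If the loss exceeds that in vehicle and the membrane check agrees, report it as a response to Cdc42 activation.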